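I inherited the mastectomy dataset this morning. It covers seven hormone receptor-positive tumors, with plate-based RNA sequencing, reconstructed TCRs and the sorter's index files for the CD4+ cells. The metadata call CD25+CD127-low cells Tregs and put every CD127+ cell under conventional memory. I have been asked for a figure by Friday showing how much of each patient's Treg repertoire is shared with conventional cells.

The figure depends most on who is in that memory category. CD127 alone lets in CD25+CD127+ cells, which in breast tumors can be much closer to activated Tregs. If they carry many Treg clones, I would be drawing a bridge between lineages that the labels had created.

I will rebuild the categories from the index files as CD25-negative regardless of CD127, CD25+CD127-low, and double-positive. Then I will plot FOXP3, CCR8, LAYN and CTLA4 beside CD40LG, TCF7 and ANXA1, tumor by tumor. I expect the double-positives to favor the first set, with IL7R present but reduced. That expectation has a small evidence base, so my plots get the final say. I should also flag FOXP3-poor, CXCL13-rich cells in the Treg gate.

Each patient's panel needs three Morisita–Horn values, the clones common to all groups, and two bars giving the summed Treg frequencies of clones shared with each other group. I will ask for purity records before trusting lopsided matches. The pooled version can go in the supplement as a sensitivity check.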